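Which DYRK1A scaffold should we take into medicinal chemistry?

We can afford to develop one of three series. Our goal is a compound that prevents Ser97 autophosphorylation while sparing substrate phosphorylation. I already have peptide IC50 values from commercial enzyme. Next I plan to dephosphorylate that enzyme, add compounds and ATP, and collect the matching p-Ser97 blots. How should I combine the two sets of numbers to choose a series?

Divide the peptide IC50 by the Ser97 IC50, and favour a potent series with a high ratio. However, your planned blots cannot supply the denominator. DYRK1A modifies Ser97 as it folds, and stripped mature enzyme regains almost none.

**You need Y319E or Y319D protein made at about 6 °C.** The cold leaves Ser97 largely unmodified, and the acidic residue stands in for the activation-loop phosphorylation that seems to come first. Chilling wild type does not give a Ser97 response, even if ATP shifts its band. Do not put the substitution at Tyr321, because that protein aggregates.

Clone the mutant into a cold-shock vector with GST at the N terminus and Twin-Strep at the C terminus. Induce E. coli with 1 mM IPTG for 24 hours at 6 °C. Purify over Strep-Tactin followed by glutathione resin, keeping the protein cold, bead-bound and free of phosphatase. Verify that ATP raises p-Ser97 on the mutant but not on wild type, and that their peptide activities are similar.

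Each reaction takes 0.5 pmol kinase in 100 µl of 5 mM MOPS pH 7.2, 2.5 mM β-glycerophosphate, 5 mM MgCl₂, 1 mM EGTA, 0.4 mM EDTA and 2 mM TCEP. Working at 37 °C, allow 30 minutes with compound (1% DMSO), 30 more with BSA at 0.1 mg/ml, and two hours with 100 µM ATP. Millimolar ATP can weaken inhibition. Elute with SDS-urea and probe for p-Ser97, phosphotyrosine and total kinase. Fit (compound − no-ATP)/(vehicle − no-ATP) to a four-parameter logistic curve.

Conventional inhibitors will block the serine, tyrosine and peptide readouts at similar doses. Keep your weak peptide inhibitors in the running, since that assay can understate a selective compound's potency a hundredfold or more.

The mutant is probably an incomplete model of the folding intermediate. Before committing your budget, confirm the leaders on wild type by dosing cells before inducing expression.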